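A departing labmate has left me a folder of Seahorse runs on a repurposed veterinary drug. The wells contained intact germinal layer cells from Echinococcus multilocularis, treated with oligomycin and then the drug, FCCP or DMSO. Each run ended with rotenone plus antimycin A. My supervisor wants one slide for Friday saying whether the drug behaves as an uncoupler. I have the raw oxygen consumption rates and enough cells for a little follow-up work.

A rushed slide could dismiss a real uncoupler because its extra oxygen consumption survived rotenone plus antimycin A. In these cells, even FCCP could fail that test. They can ignore the inhibitors while their mitochondria still respond to uncoupling, so subtracting the final rate could also wipe out the respiration I am trying to measure.

That behavior is known from just one lab. I will use some spare cells to compare inhibitors with vehicle, with mammalian wells to prove the stocks. A clear drop to a plateau would let me subtract as usual.

Otherwise, I will set the final readings aside. For each well, I will take the rate just after the drug, subtract the rate just before it, and divide by that earlier rate, provided it comfortably exceeds cell-free background. The slide will show this fractional rise beside FCCP and DMSO, with concentrations.

The remaining cells will go to TMRE staining for membrane potential. I will write "supports uncoupling" only if oxygen consumption rises and fluorescence per aggregate area falls.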